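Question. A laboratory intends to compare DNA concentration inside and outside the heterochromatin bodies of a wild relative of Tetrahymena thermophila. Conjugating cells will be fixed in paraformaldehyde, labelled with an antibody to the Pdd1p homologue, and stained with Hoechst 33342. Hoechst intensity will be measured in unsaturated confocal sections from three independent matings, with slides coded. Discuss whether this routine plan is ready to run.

Model answer. The design compares two different kinds of chromatin through a single reporter. A reporter's output depends both on how much target there is and on how readily that target is labelled. If labelling differs between compartments, the error is systematic, and survives both replication and blinding.

Should the bodies label poorly with Hoechst, their DNA would be underestimated, and the laboratory might describe an enriched compartment as depleted.

This is a reasonable suspicion because the corresponding bodies in T. thermophila appear dim with DAPI but very bright with an anti-DNA antibody, and so probably concentrate DNA. As the mechanism is unknown, neither a different species nor a different dye can be presumed to escape the effect, or to show it.

The plan therefore needs an independent kind of label first. The laboratory should add an antibody recognising double-stranded DNA of any sequence, verify that its signal is sensitive to DNase and resistant to RNase, and measure both labels in the same regions, defined by the protein marker. Agreement would support using Hoechst. If only the antibody shows enrichment, it should become the main label, backed by FISH for a repeat that this species eliminates.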